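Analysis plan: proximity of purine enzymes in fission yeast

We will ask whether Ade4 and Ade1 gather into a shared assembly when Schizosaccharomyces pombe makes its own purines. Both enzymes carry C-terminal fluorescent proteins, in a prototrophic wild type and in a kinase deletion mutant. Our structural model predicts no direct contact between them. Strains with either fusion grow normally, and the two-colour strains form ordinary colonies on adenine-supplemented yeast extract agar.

Imaging will wait until the pair passes a growth test in both backgrounds. Predicted contacts cannot clear it: in budding yeast, individually tolerated Arg2 and Arg5,6 tags can jointly cause auxotrophy although Arg2's known partner should remain untagged, and tolerance shifts with genotype. Whether our pair behaves similarly is unknown.

We will spot washed untagged, single-tagged and double-tagged cells, diluted tenfold serially from OD 0.5, on rich, minimal and adenine-supplemented minimal plates. An adenine requirement confined to independent double-tagged isolates will mean redesigning a tag, because supplementation would leave the defect in place.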